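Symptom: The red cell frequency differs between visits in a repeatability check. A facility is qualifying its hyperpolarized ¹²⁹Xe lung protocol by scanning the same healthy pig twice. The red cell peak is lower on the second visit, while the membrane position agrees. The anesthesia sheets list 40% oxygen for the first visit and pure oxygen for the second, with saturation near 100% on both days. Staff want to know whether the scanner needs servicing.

Likely cause: The oxygen setting changed. Matching saturations look reassuring because the human red cell shift climbs with saturation and should then level off. The porcine shift runs downward instead, and appears to keep responding in fully saturated animals. This change of gas can lower it by around 2 ppm.

Check: Subtract the membrane shift from the red cell shift for each visit. A reference error displaces both equally and preserves the difference. An oxygen response shrinks it from roughly 12 to 10 ppm, with the membrane moving only about 0.1 ppm. If arterial oxygen pressures were recorded, compare the discrepancy with −0.01 ppm per mmHg of increase, within about 180 to 390 mmHg.

Remedy: Rescan at 40%, 100% and 40% again, using equal lung inflation and no gadolinium. Let each setting settle for about 20 minutes, and take an arterial sample immediately before acquiring. The quoted slope has little data behind it, so estimate yours from those pressures. Judge scanner repeatability only between scans with matched arterial oxygen pressure.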